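It is easy to mistake a high reading of the blood protein ANGPTL3 for plenty of enzyme inhibitor. However, the protein inhibits endothelial lipase as a three-chain assembly, and ordinary antibody assays also count the inactive single chains that appear to predominate in serum. Any measure that lumps useful and useless forms together overstates the useful one.

**Worked case**

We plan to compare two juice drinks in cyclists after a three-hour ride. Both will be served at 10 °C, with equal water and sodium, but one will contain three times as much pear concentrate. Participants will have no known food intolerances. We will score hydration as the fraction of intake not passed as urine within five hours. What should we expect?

This score also pools unlike things. Absorbed water is the active assembly, while water held in the bowel or lost in stool is the inactive chain. Since pear juice contains poorly absorbed fructose and sorbitol, suspect that the stronger drink will score better than it deserves. The true winner cannot be predicted.

Concentrated milk drinks are known to pose this problem after hard exercise: even without known lactose intolerance, malabsorption can increase stool losses enough to cancel or reverse a urine advantage. Check whether juice does likewise. Weigh stools after each drink and subtract 75–90% of their mass from retained water. Sample breath hydrogen at baseline and half-hourly throughout. A rise above 10–20 ppm suggests malabsorption, although it cannot tell you the volume lost.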